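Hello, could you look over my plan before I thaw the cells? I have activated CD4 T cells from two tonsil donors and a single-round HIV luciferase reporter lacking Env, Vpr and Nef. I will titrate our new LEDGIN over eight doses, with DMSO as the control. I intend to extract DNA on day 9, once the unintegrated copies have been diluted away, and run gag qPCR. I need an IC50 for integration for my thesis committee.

A late provirus count records both integration and the subsequent growth of infected cells. Expressing T cells appear to be outgrown even with your stripped-down reporter, whereas silent proviruses remain. If your LEDGIN silences proviruses, the DMSO wells will lose the most copies, so by day 9 an effective drug could look inactive or even stimulatory.

I would change the plan as follows.

1. Add a raltegravir series, matching multiples of each drug's IC50 from a luciferase pilot.
2. Harvest part of every well around day 3. Use nested Alu-LTR qPCR normalized to a single-copy gene, because gag qPCR also detects unintegrated DNA.
3. Divide copies per cell by the DMSO value, and fit your IC50 to those early ratios.
4. Repeat the assay around day 7. For each dose, divide day 7 copies by day 3 copies to obtain retention.

Retention divided by DMSO retention tells you how much waiting inflates residual integration. The evidence for outgrowth is indirect and comes from few donors, so check each of yours separately, adding days 2 and 4 if cells allow.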